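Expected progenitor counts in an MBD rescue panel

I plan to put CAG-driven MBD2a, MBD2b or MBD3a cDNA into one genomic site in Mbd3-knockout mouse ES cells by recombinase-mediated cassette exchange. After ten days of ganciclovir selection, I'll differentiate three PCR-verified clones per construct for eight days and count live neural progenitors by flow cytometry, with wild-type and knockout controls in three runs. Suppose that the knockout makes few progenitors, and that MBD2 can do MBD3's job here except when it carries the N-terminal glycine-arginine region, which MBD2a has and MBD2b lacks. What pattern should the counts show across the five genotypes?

I start from what each protein can supply. MBD3a replaces the missing protein, MBD2b can substitute because it lacks the glycine-arginine region, and MBD2a cannot. Endogenous Mbd2 is present throughout, but the knockout's poor yield tells me it isn't enough to rescue.

Could unequal expression scramble that pattern? MBD2b or MBD3a would have to fall below the amount needed to support NuRD. With the same strong promoter at the same site, the main sources of variation, copy number and position, are removed. Protein stability could still differ, but I have no reason to expect a shortfall large enough to turn rescue into failure. A western blot would document the levels without being likely to change my prediction.

I also wonder about unexchanged cells surviving ganciclovir by silencing thymidine kinase, but PCR verification of the clones deals with that.

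So I expect two tiers. Wild-type, MBD3a and MBD2b cells should give high progenitor counts, with both rescues at or approaching wild-type levels. The knockout and MBD2a cells should give few. The gap between MBD2b and MBD2a is the comparison that points to the N-terminal region as the obstacle to substitution.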